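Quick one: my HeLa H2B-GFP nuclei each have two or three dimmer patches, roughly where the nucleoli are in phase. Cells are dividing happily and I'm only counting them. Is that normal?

Yes, that's normal. Those patches are the nucleoli, which are packed with RNA and protein and contain much less chromatin than the rest of the nucleus, so H2B-GFP looks dim there. Two or three per nucleus is typical for HeLa, and you'll often see a brighter rim of heterochromatin around each one. They disappear as cells enter mitosis and return in the daughters, often as several small patches that later merge. With the cells dividing happily, there's nothing to fix.

If you're counting by eye, just carry on. With automated counting, the patches matter only if the threshold turns them into holes or splits one nucleus into pieces. In Fiji, apply a Gaussian blur with a sigma of about 2 pixels, threshold, and run Fill Holes before Watershed, since unfilled holes encourage false splits. Then use Analyze Particles with a minimum area of around 40 to 50 square microns to exclude debris, checking that the image is calibrated and that small daughter nuclei still get through. A 10x objective is plenty for this.

Brightness often differs between cells in H2B-GFP lines, so set the threshold low enough to catch the faint nuclei. If the cultures are crowded or expression is very uneven, StarDist with its pretrained fluorescent nuclei model usually does better than a single threshold and copes well with nucleoli.

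Before running a whole batch, compare the automated result with a hand count in three or four fields, including your densest one. Agreement within about 5% is fine for most purposes. Keep one rule for cells on the image border and another for mitotic figures, such as counting them as two from anaphase onward. It's also worth glancing at phase in those same fields to see that nearly every cell is green, because any that have lost expression will be missed.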